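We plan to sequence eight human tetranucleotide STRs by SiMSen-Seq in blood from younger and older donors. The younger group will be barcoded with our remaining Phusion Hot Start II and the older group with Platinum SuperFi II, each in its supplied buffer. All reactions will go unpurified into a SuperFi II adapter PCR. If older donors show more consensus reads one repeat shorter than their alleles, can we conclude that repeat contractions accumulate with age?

No, as follows from how those reads arise. A molecule one repeat short either came from the donor or was made by strand slippage during PCR. For small fractions,

observed short fraction ≈ true contractions + stutter surviving consensus.

Subtracting one group from the other isolates contractions only if the stutter terms match. High fidelity cannot ensure that, because it describes misincorporation. In this workflow, barcoding with the Phusion system leaves a consensus stutter, s, of roughly 1–2% across loci, while the SuperFi II system leaves about 2s. Consensus reduces both about threefold and so preserves the ratio on average, probably because early errors take over barcode families. Therefore,

older − younger ≈ age effect + (2s − s).

With no age effect at all, the older donors would still show about twice as many short reads.

To cancel the extra term, barcode both groups with Phusion Hot Start II in its own buffer, using the same lots and one adapter mix. Include a known single-source DNA in each batch to track stutter and STR read yield, and then compare ages.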